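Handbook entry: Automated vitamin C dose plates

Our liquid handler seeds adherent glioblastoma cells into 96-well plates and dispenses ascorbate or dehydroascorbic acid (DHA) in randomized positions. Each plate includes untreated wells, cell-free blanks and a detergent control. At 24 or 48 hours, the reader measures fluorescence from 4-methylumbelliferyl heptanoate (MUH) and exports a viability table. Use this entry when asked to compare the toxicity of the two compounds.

The usual practice is to accept the exported table, but it can make DHA look harmless in wells holding only about half the control amount of cell protein. MUH measures total esterase activity, which follows cell number only while activity per cell is constant. Randomization and precise dispensing cannot guarantee that, so stain the same wells with sulforhodamine B (SRB).

1. Seed one plate per time point, keeping untreated wells within both assays' linear ranges, because saturation hides differences.
2. Image and count parallel wells from before dosing onward to follow cell number directly.
3. Wash the assay wells with PBS to remove treatment medium. Add 100 µg/mL MUH in medium without serum or phenol red, incubate at 37 °C for up to an hour, and read at 355 nm excitation and 460 nm emission.
4. Immediately wash twice with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C. This preserves the cells you just measured. Rinse four times with water and dry.
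5. Stain protein with 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse with 1% acetic acid to remove unbound dye.
6. Dry, dissolve in 10 mM Tris base, and read absorbance at 520 nm, subtracting the 620 nm background.
7. Calculate 100 × (treated − blank) / (untreated − blank) for each assay. Report both at every dose, because agreement for ascorbate does not carry over to DHA.
8. Where MUH stays flat while SRB and counts fall, follow SRB and counts. Use a dead-cell stain before claiming killing, since slower growth also leaves fewer cells.

Evidence for this gap is limited, so measure its size in our plate format. MUH alone is acceptable once it matches counts for the compound, doses and cells concerned.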